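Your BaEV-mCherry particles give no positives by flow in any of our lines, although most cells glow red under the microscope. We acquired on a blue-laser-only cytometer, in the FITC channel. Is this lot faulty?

The lot is very probably fine, since the red cells indicate that it's working. The FITC channel collects green light at around 530 nm, whereas mCherry emits at around 610 nm and is barely excited by a 488 nm laser.

Rerun the cells on a cytometer with a 561 nm laser and a 610/20 filter or similar, about 72 hours after transduction, gating against untransduced cells. Those controls should also look dark under the microscope at the same exposure.

If you only have the blue laser, its PE-Texas Red or PerCP channel may pick up the brightest cells, but will underestimate the percentage. You'd get a better figure by counting red cells against a Hoechst stain in several fields, or by using a GFP vector for flow.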